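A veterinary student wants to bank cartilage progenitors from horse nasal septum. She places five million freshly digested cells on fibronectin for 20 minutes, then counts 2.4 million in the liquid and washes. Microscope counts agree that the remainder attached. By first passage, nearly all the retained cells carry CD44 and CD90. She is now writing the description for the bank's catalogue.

What does attachment of roughly half suggest? Her yield, (5 − 2.4)/5 = 52%, far exceeds the expected progenitor frequency. Human septal cells can behave similarly, because binding is not progenitor-specific.

Do the markers justify calling them progenitors? They do not. Cultured human septal cells acquire these markers regardless of selection, without evident growth or matrix gains from attachment.

What should she do? Evidence is sparse, differs among laboratories and may not transfer to horses. She should compare passage-matched attached, unattached and unsorted cells from several animals for matrix, collagens and multipotency, then identify progenitors through cloning and sustained proliferation.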